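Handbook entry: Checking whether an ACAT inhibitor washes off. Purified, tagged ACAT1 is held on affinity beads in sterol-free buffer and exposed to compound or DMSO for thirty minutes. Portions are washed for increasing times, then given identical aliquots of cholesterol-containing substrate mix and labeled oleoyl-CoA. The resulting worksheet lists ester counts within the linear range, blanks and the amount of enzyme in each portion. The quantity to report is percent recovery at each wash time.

1. Note where inhibition took place. Living cells accumulate cholesterol around blocked ACAT, which inflates oleate labeling after washout and calls for assaying lysates in cholesterol-rich micelles. Here the enzyme was purified before treatment, so no cholesterol could gather.
2. Subtract blanks and divide by reaction time and enzyme amount, because washing can lose beads.
3. Report 100 × treated activity ÷ equally washed DMSO activity, which allows for handling losses.
4. Read this directly as enzyme recovery, since every portion received the same substrate. No further assay is needed.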